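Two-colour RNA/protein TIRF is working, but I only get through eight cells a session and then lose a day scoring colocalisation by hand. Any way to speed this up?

Automate the scoring first, since that recovers a whole day.

- Detect and track RNAs with TrackMate in Fiji, then batch-measure protein intensity at each position against a local background ring.
- Register the channels with multicolour beads, and set your threshold from a no-binding control. Shifted RNA coordinates give you chance overlap.
- Validate on a few hand-scored cells, then freeze the settings.

If you'd rather avoid scripting and snapshots suffice, the ComDet plugin scores two-channel colocalisation directly.

At the microscope, pick cells from a low-power tile scan and run a position list with focus lock and the full camera chip. For slow events, interleave four or five fields. If finding usable cells is the bottleneck, a stable line sorted for low expression will help most.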